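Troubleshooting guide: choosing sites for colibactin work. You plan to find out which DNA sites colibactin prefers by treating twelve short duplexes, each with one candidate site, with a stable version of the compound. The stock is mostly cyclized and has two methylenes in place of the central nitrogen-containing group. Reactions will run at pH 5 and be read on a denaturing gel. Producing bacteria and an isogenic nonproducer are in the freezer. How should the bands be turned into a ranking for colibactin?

A slow band appears when an agent joins both strands, so its strength reports that agent's preference under those conditions. Reading the analog as a weaker colibactin can reverse the ranking. Bacterial colibactin at pH 7.4 crosslinks AT-rich sites and almost completely fails when both central pairs are GC, yet this analog at pH 5 crosslinks those rejected sites robustly.

The leading explanation is loss of the protonated nitrogen, which lies near the central adenines and likely favors AT while clashing with guanine. That would account only for tolerating GC. Actually preferring it could come from the remaining scaffold, cyclization or the acidic, cell-free reaction.

1. Start with two single-site duplexes, one with the native AT-rich site and one with both central pairs changed to GC. This second duplex matters most. Changing one pair is insufficient, because colibactin tolerates one.
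2. Treat both with the analog, at pH 5 and in the bacterial assay medium. Include vehicle controls, and keep doses subsaturating so differences stay visible.
3. Expose both to the producer and, separately, the nonproducer. One workable recipe adds 60 μL of culture at OD600 0.4–0.5 to 2 μg of DNA in 140 μL of DMEM-HEPES at pH 7.4, for 5 hours at 37 °C.
4. Calculate percent crosslinking as 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity). Rank the sites within each agent and condition.
5. If rankings agree, add central, reacting and flanking substitutions, and map the reacting bases. You can depurinate at 90 °C for 1 hour, precipitate, cleave in 1 M piperidine at 90 °C for 30 minutes, and identify fragments by mass spectrometry. Mapping also catches adducts on one strand, which a missing crosslink band cannot exclude.

Unless both the rankings and the reacting bases match, rank your twelve duplexes with the producing bacteria.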